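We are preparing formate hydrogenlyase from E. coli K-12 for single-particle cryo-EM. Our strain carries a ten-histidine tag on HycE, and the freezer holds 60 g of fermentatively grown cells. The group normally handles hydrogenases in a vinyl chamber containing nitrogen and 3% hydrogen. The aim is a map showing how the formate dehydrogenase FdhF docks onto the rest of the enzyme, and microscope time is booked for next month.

**Preparing the complex for imaging FdhF**

1. **Work in air from lysis until the grids are frozen.** This choice matters most. The chamber yields active, uniform enzyme with almost no FdhF, whereas air leaves FdhF on some particles. Hydrogen is a substrate and may loosen FdhF by reducing a metal site in HycF, although this is unproven.
2. **Lyse 15 g of cells** in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. That much reductant is tolerated. Use sonication or pressure, since the lysis method does not decide retention.
3. **Collect the membranes**, which hold the complete enzyme. Clear at 4,000g for 15 minutes, then spin the supernatant at 100,000g for one hour.
4. **Extract the pellet with 0.5% LMNG for one hour.** Include 0.005% afterwards to keep the complex soluble.
5. **Bind to nickel resin.** Load and wash with 50 mM imidazole to limit contaminants. Expect elution at about 70–300 mM.
6. **Gel-filter without imidazole and keep the earlier of the two main species.** The later one lacks HycC and HycD.
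7. **Pool fractions in which the 80 kDa band accompanies the Hyc subunits**, and identify it by mass spectrometry. Peak symmetry and hydrogenase activity cannot show that FdhF is there.
8. **Measure the yield before thawing more cells.** Occupancy will be partial, so only some particles will show FdhF against HycB and HycF.
9. **Describe the structure as air-exposed.** Expect roughly 20-fold lower hydrogen uptake, and interpret the [NiFe] site, proximal cluster and membrane junction cautiously because air can damage them. Make a separate anaerobic preparation for activity or active-site work.

The evidence for this procedure is narrow, and it is unknown whether a hydrogen-free chamber would preserve both activity and FdhF. To find out, split one batch between that atmosphere and air, then compare activities and FdhF-to-HycE ratios.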